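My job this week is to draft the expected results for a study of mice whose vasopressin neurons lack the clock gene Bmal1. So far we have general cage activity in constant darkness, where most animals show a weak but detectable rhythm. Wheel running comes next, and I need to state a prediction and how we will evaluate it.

The natural first draft says that exercise will consolidate the rhythm. For this genotype I should predict the reverse: split, long-period running initially, then arrhythmicity in most animals after something like 10–20 days, even though ordinary cage activity usually stays weakly periodic.

I'll specify a month of darkness, with each animal's first and last ten days tested separately. One overall periodogram could hide the decline. Since laboratories disagree and the wheel itself isn't a proven cause, I'll check my prediction with motion recording in parallel groups with and without wheels.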